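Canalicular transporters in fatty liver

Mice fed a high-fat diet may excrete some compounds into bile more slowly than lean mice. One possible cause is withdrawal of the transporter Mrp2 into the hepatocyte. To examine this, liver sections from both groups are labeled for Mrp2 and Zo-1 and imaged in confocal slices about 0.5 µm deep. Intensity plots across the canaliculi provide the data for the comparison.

A quick reading of central brightness can mistake empty lumen for lost transporter, because a thin slice may miss the microvilli. This probably explains why scores that include the center discriminate poorly.

Omit that region and measure at the junctions, choosing plots with two well-separated Zo-1 peaks of matching height. Calculate M/(N + F) from Mrp2 summed on both sides, where M spans 0.5 µm centered on each peak, N the adjacent 0.5 µm outward, and F 1 µm of deeper cytoplasm. Withdrawal reduces the value. Validate it in mice with a known retrieval stimulus.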